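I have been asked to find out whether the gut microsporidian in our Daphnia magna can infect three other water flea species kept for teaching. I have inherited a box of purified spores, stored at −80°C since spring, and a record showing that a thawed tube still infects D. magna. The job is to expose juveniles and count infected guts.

That record only tells me the spores can infect an easy host. Storage could have erased their ability to infect a marginal one. Before calling any species uninfected, I'll have juveniles waiting, purify spores from live infected animals, and expose all species that day at equal doses, alongside D. magna and spore-free controls.

The evidence is thin and comes from nematodes, so this is a precaution. I can check it by testing one preparation before and after storage, at matched doses, on the least susceptible host it infects when fresh.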